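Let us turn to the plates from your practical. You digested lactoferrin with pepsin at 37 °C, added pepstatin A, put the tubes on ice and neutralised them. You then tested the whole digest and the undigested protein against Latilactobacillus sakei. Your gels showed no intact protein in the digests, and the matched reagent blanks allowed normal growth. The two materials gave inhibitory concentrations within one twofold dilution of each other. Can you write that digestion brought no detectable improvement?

Yes, you can. I would hesitate if you had stopped the pepsin at 80 °C, because heat can weaken a whole digest considerably, however well lactoferricin tolerates it. But you used an inhibitor, and your tubes never got warmer than 37 °C, so that explanation is ruled out. Read the plates as you normally would. One twofold dilution is within the noise of this assay, and intact lactoferrin can be every bit as active as its digest. Report both values and conclude that you detected no gain against this strain.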